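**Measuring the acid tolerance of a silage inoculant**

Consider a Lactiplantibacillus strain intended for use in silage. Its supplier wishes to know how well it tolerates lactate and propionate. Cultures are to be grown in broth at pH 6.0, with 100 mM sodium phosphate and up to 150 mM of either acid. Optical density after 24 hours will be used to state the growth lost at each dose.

A tolerance figure is useful only if it is clear what produced the loss of growth. The customary control, buffer without acid, cannot detect a buffer that makes cells more sensitive to acid. Such behaviour occurs in Clostridioides difficile DSM 12056 at pH 5.6–6.1. Phosphate at 100 mM does no harm separately, but it renders an innocuous succinate dose strongly inhibitory and almost eliminates growth in propionate. The mechanism is uncertain, and the behaviour cannot be presumed in a silage organism. It should be tested for directly.

**Vary the buffer.** Prepare broth containing 0, 10, 50 and 100 mM phosphate. Divide each batch into an acid-free portion and portions containing each test acid, then bring all to pH 6.0. Inoculate replicates equally.

**Provide salt controls.** Make further portions, with and without acid, replacing the intended buffer with NaCl of equal ionic strength. Ionic strength is half the sum of each ion's concentration multiplied by its charge squared. Equal sodium is therefore an inadequate match when hydrogen phosphate is present.

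**Follow the pH.** Record it before and after incubation. Lactic acid bacteria acidify their medium, so the cultures with the least buffer may be the least reliable.

**Compare like with like.** At each buffer concentration, calculate relative growth as optical density with acid divided by optical density without it, after subtracting blanks. A change in this quantity that pH differences cannot account for indicates an interaction.

**Choose the medium.** When an interaction appears, try the most dilute buffer that confines pH change to about 0.2–0.3 units. Concentrations of 10–50 mM may prove insufficient, so verify both pH control and disappearance of the shift. If the shift persists in the dilute buffer and in NaCl matched to it, lower the total salt. If it persists in the buffer alone, select another buffer. When the strain grows normally in 100 mM phosphate and its response to acid is unchanged, retain that buffer and measure the full tolerance curves in it.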